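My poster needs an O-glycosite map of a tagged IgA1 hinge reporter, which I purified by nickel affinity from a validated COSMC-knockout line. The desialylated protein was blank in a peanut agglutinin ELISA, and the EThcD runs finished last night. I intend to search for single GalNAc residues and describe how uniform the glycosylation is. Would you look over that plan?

A quick GalNAc-only search would report uniform Tn even if some peptides carried core 1. COSMC is the synthase's chaperone, and its loss can leave traces of core 1 that MS detects and peanut agglutinin misses. Make both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) variable on serine and threonine, in any combination across all sites. Experience elsewhere is mixed, so check your own spectra for 162.0528 Da increments and m/z 366.140. If core 1 has to be absent, knock out the synthase gene C1GALT1 and recheck the reporter.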